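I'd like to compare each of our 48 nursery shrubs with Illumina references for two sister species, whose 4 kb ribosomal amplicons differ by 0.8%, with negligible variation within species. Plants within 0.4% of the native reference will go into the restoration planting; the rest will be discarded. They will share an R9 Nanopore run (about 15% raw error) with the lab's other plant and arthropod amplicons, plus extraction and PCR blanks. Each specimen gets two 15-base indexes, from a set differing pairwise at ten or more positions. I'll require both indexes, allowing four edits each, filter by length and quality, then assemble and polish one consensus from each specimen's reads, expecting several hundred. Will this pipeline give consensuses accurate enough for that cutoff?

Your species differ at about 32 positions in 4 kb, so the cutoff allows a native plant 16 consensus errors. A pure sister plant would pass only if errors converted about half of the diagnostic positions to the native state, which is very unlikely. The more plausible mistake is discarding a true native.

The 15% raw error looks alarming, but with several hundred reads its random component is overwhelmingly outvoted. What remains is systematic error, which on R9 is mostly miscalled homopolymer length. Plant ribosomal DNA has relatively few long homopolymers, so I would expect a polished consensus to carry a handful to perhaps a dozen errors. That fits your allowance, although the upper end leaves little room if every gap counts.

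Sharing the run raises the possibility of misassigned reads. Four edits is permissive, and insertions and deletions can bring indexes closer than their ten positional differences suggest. What matters, then, is whether each shrub's bin will be pure enough to assemble directly. Length and quality filters will pass a good read from the wrong organism, and conserved ribosomal regions could let it align and influence the draft or polishing. Nothing in your pipeline removes it.

One might expect the majority to prevail, and it took an experiment to show that it may not. At four edits, well-separated 15-base tags can yield mixed bins and consensus errors averaging around 2%, roughly ten times the level at two edits. That figure has limited support and need not apply to every specimen or assembler, but even a quarter of it would fail a native shrub.

I would therefore tighten matching to two edits per index, still requiring both. You will lose a large share of the reads, so sequence enough to keep 100 or more per plant, treating 30 as the floor. Leave a few index combinations unused as well, because reads assigned to them will show whether crossover persists at the stricter setting. Apply the 0.4% cutoff to those strictly matched consensuses, and do not throw away plants on the strength of a four-edit result.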